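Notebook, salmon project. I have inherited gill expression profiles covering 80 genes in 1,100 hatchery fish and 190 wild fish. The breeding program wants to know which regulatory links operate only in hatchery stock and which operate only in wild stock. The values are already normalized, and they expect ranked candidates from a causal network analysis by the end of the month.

That is really two questions, and they need different treatment of the hatchery data. One graph per stock will not do, because a modest link in both could surface with 1,100 fish and vanish with 190.

I need three batches of fits. Let W be a link's frequency across bootstraps of 190 wild fish, H its frequency across bootstraps of 1,100 hatchery fish, and D its frequency across draws of 190 hatchery fish without replacement.

Hatchery-only candidates get H − W. Using D would look fairer, but real hatchery links would fade along with the spurious differences, usually leaving a worse ranking. I must warn the breeders that weak shared links can still get onto this list.

Wild-only candidates get W − D. The wild data keep all their power, and D tends to be lower than H, so I expect equal or better AUROC. If they can validate only a handful, I should also assess W − H for precision.

These scores are only heuristics. I will simulate realistic stocks of both sizes to check performance and select cutoffs.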